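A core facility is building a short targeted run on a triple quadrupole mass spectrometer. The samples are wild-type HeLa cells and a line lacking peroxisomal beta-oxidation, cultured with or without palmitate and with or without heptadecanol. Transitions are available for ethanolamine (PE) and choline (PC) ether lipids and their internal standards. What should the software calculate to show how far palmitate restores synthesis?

Start with the peak. Its area reflects lipid content, sample size, extraction recovery and detector response. A class standard, PE(14:0/14:0) or PC(14:0/14:0), and a protein assay correct for much of the unwanted variation:

A = (marker area / standard area) × standard amount / mg protein.

Species still respond differently, so units are arbitrary. Some signal exists without label, making net synthesis S = A(with heptadecanol) − A(without).

Now let E and C be the mutant's ether PE and PC synthesis. Palmitate multiplies E by some factor k, bringing it near normal, but leaves C unchanged. A summed signal changes by (kE + C)/(E + C), which is less than k. PC alone gives a ratio of one. Meanwhile, wild-type ether PC labeling falls markedly, lowering any summed reference. These effects arise in the cells, whatever the instrument.

Therefore calculate k from PE(O-39:7) alone, compare its S with untreated and supplemented wild type, and export PC(O-37:4) separately. Support covers only one dose and duration, so retain both transitions to check your conditions.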